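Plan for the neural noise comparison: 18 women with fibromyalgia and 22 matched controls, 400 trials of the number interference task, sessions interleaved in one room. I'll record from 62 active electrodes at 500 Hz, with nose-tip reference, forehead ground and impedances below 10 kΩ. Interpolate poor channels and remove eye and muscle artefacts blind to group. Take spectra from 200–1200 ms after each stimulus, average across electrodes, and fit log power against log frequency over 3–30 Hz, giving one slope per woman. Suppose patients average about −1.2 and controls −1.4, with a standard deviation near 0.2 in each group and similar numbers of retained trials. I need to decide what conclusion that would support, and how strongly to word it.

A broadband noise floor flattens spectra, so poorer electrode contact in patients could in principle mimic this result. However, a 0.2 slope change over 3–30 Hz needs roughly 60% more power at the top relative to the bottom. With active electrodes below 10 kΩ, contact noise is far below EEG power in this band, and both groups share the room and impedance limit. Contact is not a credible explanation.

The difference is about one standard deviation, with t(38) ≈ 3.1, p ≈ 0.003 and a 95% interval of roughly 0.07–0.33. I'll write: "Women with fibromyalgia showed flatter task-related EEG spectra than controls, consistent with greater neural noise."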